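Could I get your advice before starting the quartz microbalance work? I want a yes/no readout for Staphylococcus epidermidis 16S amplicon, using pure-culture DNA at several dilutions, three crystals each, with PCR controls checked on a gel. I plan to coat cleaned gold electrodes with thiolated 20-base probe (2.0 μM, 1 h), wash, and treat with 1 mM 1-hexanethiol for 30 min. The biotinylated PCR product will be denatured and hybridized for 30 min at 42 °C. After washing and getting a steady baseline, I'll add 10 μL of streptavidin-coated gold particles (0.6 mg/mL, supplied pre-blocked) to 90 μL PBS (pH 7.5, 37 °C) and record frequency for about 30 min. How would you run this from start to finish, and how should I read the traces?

The readout depends on particles binding only where biotinylated amplicon has been captured, so the surface between the probes matters. The usual backfill, 6-mercapto-1-hexanol, presents hydroxyl groups. The listed 1-hexanethiol presents methyl groups, making a hydrophobic layer that readily adsorbs protein, including the coating on these particles.

Pre-blocking offers limited protection, since blocking proteins also adsorb to hydrophobic surfaces. The DNA probes provide some repulsion, but PBS screens their charge over roughly a nanometer. The final particle concentration is 60 μg/mL, so 6 μg is available, while an ordinary crystal responds to nanograms. Even 1% sticking could rival a real signal. Neither the gel nor a steady baseline before particle addition would reveal this.

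As written, negative crystals will probably show a substantial frequency drop, obscuring the weaker dilutions and giving false positives. The backfill should be changed before starting.

Clean the gold, apply reduced thiolated probe at 2.0 μM for 1 hour, wash, and backfill with 1 mM mercaptohexanol for 30 minutes. Block with biotin-free BSA and rinse. Remove leftover biotinylated primer from the PCR product, and confirm that the labeled strand complements the probe. Denature at 95 °C, chill on ice, hybridize for 30 minutes at 42 °C, and wash. Settle the baseline at 37 °C, add prewarmed particles in matched buffer, record for 30 minutes, and rinse. Run buffer-only, no-template PCR and unrelated biotinylated amplicon crystals first, to confirm that background is low.

Read the stable shift remaining after the rinse, ignoring the injection transient. A positive is a progressive, persistent drop exceeding the negative-control mean by three standard deviations, generally shrinking with dilution, although PCR saturation can flatten that trend. The detection limit is the lowest input that consistently passes. Comparable drops on negative crystals indicate sticking or contamination and invalidate the run.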